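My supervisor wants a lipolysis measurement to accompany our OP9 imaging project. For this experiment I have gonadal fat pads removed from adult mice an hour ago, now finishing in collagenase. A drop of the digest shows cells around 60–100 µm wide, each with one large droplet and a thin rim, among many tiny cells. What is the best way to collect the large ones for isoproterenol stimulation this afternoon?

Most people would let the fat cells rise and collect the top layer, and that is the right choice here.

Skimming becomes unreliable with adipocytes differentiated in a dish. OP9 cells induced for six days can pellet at every stage, while some other cultures yield floaters for reasons nobody has established. Those preparations need both fractions checked, followed by gentle size separation if the adipocytes sink. Your cells matured in the mouse and came straight from tissue. A single droplet spanning about three quarters of a cell's width is enough for flotation in buffer, and yours fill nearly the whole cell.

Strain the digest through roughly 250 µm mesh and leave it upright for a few minutes. Draw off the liquid and sediment beneath the white layer, add warm assay buffer containing albumin, and let the cells rise again. Wash this way three times, using wide-bore tips and removing free oil. Swirl gently before dispensing each aliquot so that the tubes receive similar amounts, then begin your stimulation promptly.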